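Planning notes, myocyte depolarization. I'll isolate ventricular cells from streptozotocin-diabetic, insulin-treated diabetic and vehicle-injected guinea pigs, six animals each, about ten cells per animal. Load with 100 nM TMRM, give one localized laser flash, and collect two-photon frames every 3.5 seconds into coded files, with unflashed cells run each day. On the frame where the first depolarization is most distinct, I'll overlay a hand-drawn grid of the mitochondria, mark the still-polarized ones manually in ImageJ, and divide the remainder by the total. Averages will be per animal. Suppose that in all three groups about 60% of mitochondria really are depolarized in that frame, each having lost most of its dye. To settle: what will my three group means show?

The obvious expectation is three means near 60%, since marking the roughly 40% that remain bright and taking the remainder gives the depolarized fraction directly.

Scoring by eye could undo that if many mitochondria were of intermediate brightness, or if I drew the line differently according to group. Here the depolarized ones have lost most of their TMRM and sit beside bright neighbors in the same frame, so few calls will be close. The files are coded, so my expectations cannot steer either the choice of frame or the marking toward a group. The grid keeps dark mitochondria in the total. I will misjudge a few boundaries, but that should amount to roughly a few percentage points per cell, with random errors shrinking over ten cells per animal and any consistent habit shared by all groups.

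The expectation holds. Diabetic, insulin-treated and vehicle means will all be close to 60%, with only small differences from sampling and animal-to-animal scatter (n = 6 per group).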